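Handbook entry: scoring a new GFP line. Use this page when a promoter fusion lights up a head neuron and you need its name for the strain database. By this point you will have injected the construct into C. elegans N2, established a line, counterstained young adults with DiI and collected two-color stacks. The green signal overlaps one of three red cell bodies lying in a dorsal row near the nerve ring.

1. Note the species on the strain record. Atlas names can mislead in other nematodes, such as Pristionchus pacificus, where a different set of neurons fills to give a similar row. These are C. elegans adults, so the atlas applies without remapping.
2. Orient the stack with the nose left and dorsal side up, because naming depends on position.
3. Read the red cells as ASK, ADL and ASI from the nose backward, since that order is well established here.
4. Record the cell containing GFP, inspecting single slices because projections can superimpose neighbors.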